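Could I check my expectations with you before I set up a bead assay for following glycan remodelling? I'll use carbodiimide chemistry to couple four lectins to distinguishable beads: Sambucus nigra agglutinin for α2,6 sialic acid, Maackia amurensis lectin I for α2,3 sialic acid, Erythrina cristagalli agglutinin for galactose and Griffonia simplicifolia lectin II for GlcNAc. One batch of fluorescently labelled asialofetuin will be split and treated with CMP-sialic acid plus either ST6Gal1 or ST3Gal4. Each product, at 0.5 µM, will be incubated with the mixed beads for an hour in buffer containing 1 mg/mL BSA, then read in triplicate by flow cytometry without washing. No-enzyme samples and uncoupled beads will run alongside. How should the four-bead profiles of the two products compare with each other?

Asialofetuin's N-glycans end mainly in Galβ1,4GlcNAc. ST6Gal1 caps this with α2,6 sialic acid and ST3Gal4 with α2,3 sialic acid, and either cap blocks Erythrina lectin (ECL). Neither enzyme exposes GlcNAc.

Cross-recognition would confuse the assignment only if it rivalled binding to the intended ligand. Sambucus lectin (SNA) strongly prefers α2,6 sialic acid. Maackia lectin I (MAL-I) can bind uncapped Galβ1,4GlcNAc, but α2,6 capping blocks it, and the no-enzyme sample reveals that baseline. Neither should reverse the contrast. Incomplete sialylation is more likely, but would merely leave some ECL signal.

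The two products should therefore give opposite patterns on the sialic acid beads. The ST6Gal1 product should be high on SNA, with MAL-I at or below its no-enzyme level. The ST3Gal4 product should rise on MAL-I, with SNA remaining near its no-enzyme level. Both should lose ECL signal, not necessarily equally, and both should stay near the uncoupled-bead background on Griffonia lectin II. The MAL-I rise may be smaller than the SNA rise because MAL-I generally binds more weakly, so comparisons should be made between samples on the same bead type.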